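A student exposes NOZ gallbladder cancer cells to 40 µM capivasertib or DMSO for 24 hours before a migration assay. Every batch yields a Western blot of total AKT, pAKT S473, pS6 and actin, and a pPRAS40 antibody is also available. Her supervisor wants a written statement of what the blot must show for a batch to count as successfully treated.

Question 1: Should she insist on equal total AKT in both lanes?

She should not. A day of ATP-competitive inhibition at this dose can diminish AKT protein, so that demand could exclude properly treated cells. She cannot insist on a decrease either, as it does not always occur. Actin or a total protein stain should establish equal loading.

Question 2: How should she quantify and interpret pAKT?

As for every band, she calculates (band/actin with drug) / (band/actin with DMSO). Dividing only by total AKT would let protein loss pose as a pAKT increase. A rise is usual with capivasertib, but this drug class sometimes produces a fall, so she determines the direction in a pilot.

Question 3: What should her statement say, and where do its limits come from?

It should say, "Accept evenly loaded batches with pS6 below matched DMSO, confirmed by reduced pPRAS40. Total AKT may be lower or unchanged." About three independent pilots, with viability checks, provide limits that separate treatment from DMSO variation. She fixes these before measuring migration.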